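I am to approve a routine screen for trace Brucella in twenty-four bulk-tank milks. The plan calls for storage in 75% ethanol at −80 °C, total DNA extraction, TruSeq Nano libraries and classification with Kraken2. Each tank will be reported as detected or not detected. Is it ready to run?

A lethal treatment comes first, and no enrichment follows, as though nothing could remain to select. Yet sheltered or tethered molecules often outlast their organism. Membrane-anchored fluorescent proteins generally keep glowing in nematodes dipped in near-boiling water.

Here, bacterial DNA might stay sheltered while cow DNA is digested away. Forgoing that leaves typically over 95% host reads, and invites false negatives.

I'll revise the plan. Host depletion can work on ethanol-stored milk, for unknown reasons, at around 20–30 Brucella cells/mL. I'll pellet 4 mL, drain thoroughly, resuspend in 200 µL of PBS and run HostZERO before bead beating, with kit blanks to expose spurious Pseudomonadaceae gains. Evidence is thin, so I'll first split milk spiked before preservation. Depletion should lift target reads per million above both undepleted and unspiked controls.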